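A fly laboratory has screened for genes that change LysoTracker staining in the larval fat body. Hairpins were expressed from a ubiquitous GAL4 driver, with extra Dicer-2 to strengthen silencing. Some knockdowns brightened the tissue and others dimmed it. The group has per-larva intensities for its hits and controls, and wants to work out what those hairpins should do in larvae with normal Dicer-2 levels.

Start with how a measurement arises. Let d(t) be the depletion in tissue t, and let f(t, d) be that tissue's contribution to the log change in staining. In a simple additive model:

effect = sum over tissues of f(t, d(t)).

If every contribution were proportional to depletion, and removing extra Dicer-2 scaled every depletion by one positive factor k, then:

normal effect = k × enhanced effect.

Selecting extreme hits adds further shrinkage, but signs would change only through noise near zero.

Either assumption can fail. Suppose an easily silenced tissue contributes +1, while a resistant tissue contributes −3 only with enhancement. The total is −2 with extra Dicer-2 and +1 without it. Alternatively, f itself may change sign between partial and severe depletion. The prediction therefore needs two classes: many weaker hits and a few opposite ones, some large.

The procedure follows from this.

1. Stain stage-matched larvae of both backgrounds together, including a knockdown known to reduce staining.
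2. Calculate log2(knockdown / same-background control), with two-sided confidence intervals.
3. Plot normal against enhanced effects, drawing the identity line and both zero axes.
4. Label hits retained, weakened, unresolved or reversed. Reversal requires intervals on opposite sides of zero and an independent repeat.
5. Examine reversed larvae for delay, small size or tissue damage.
6. Vary d by weakening hairpin expression while keeping extra Dicer-2. Recovering the normal background's sign implicates depth. Otherwise, vary t by comparing fat-body and neuronal drivers.
7. Check a mutant or tissue-specific rescue before assigning a regulatory direction.

The algebra shows that reversals are possible without saying how common they are. The evidence is thin and comes from worms, with neither mechanism tested, so the paired retest must establish whether they occur in these flies.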